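My first thought on reading about the Atf4 mouse would have been that the gene does little, since deleting it changes nothing. But the sequence inserted to make deletion possible spoils splicing, and the controls have no protein left to lose.

The malaria case is murkier. Withdrawing a drug should deplete a transport protein, yet parasites still receiving it can already be poor transporters, perhaps because expression never fully recovers. They grow happily nonetheless.

In each, the control was impaired before the comparison began.

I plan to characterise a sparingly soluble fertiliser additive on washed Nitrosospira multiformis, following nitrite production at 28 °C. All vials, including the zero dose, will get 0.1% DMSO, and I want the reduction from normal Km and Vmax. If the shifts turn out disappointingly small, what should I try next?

My zero dose could be another impaired control. If solvent has already pulled the curve down, I would underestimate the distance from normal and might abandon the additive. Unlike a genetic insertion, though, solvent can simply be omitted.

DMSO at this level can lower both parameters by a tenth to a third with no growth penalty, and my species seems more sensitive than Nitrosomonas europaea. It's unexplained and labs differ, so I must check. Before raising the dose, I'll split four cultures between plain medium and DMSO and compare full curves. Then I'll dissolve the additive directly in medium, as far as solubility allows, and test it against solvent-free cells.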